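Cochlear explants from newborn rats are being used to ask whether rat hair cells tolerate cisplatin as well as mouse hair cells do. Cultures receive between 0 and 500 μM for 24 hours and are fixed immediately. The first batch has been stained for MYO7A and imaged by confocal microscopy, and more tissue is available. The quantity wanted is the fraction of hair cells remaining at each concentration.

Begin with what puts a cell into the count. It must be present, and its stain must exceed the detection threshold. If N cells remain and a fraction p stain visibly, the MYO7A count is M = N × p. Since p is about 1 in controls:

M(treated) / M(control) ≈ fraction remaining × p(treated).

This ratio measures survival only if treatment leaves p alone. Cisplatin can lower it drastically, probably by inhibiting protein synthesis. In neonatal mouse tissue, 500 μM for 24 hours leaves almost every hair cell in place with barely detectable MYO7A. A drug-free day restores most staining, so M rebounds without any new cells.

N must therefore be measured independently of p, and the procedure follows from that.

1. Stain with phalloidin and a nuclear dye, alongside antibodies to MYO7A and cleaved caspase-3.
2. Acquire stacks from the bundles through the supporting cell nuclei. Hold settings constant, then add a high-gain MYO7A scan for faint cells.
3. Include in N each bundle or cuticular plate above an intact nucleus, regardless of MYO7A. Record gaps as missing, and cells with fragmented nuclei or cleaved caspase-3 as dying.
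4. Assign signals to layers in side views, because supporting cells can die beneath intact hair cells.
5. Express N per 100 μm in matched regions and calculate N(treated) / N(control). Report brightness separately.
6. Estimate p as M/N at every dose. Values near 1 in controls and lower after treatment reveal marker loss.
7. Include about 100 μM as a control for real death. Give parallel cultures a 24-hour washout, looking for rising p, steady N, and normal nuclei.

The evidence is limited to the basal turn of neonatal mouse explants, so steps 6 and 7 must establish whether rats behave similarly. Even a steady N does not demonstrate function or lasting survival.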